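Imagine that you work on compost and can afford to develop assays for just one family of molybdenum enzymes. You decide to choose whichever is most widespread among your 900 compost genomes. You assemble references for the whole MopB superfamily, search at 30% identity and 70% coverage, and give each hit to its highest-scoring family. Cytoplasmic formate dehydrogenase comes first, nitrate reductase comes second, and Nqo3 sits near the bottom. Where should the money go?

You can't tell yet, because the winner may be collecting another protein's votes. Nqo3, also called NuoG, belongs to respiratory complex I. It has the fold and the N-terminal iron-sulfur domains of NAD-dependent formate dehydrogenase, but no molybdenum cofactor.

Now, you may object that Nqo3 was among the references and should have claimed its own sequences. But a score adds up hundreds of positions, and losing one metal ligand barely moves it. A substantial share of your winning family could be NuoG, including convincing matches. There is no established correction factor, so you have to examine every hit yourself.

Start by searching the DNA and translating whole genes, because annotation programs often stop at a selenocysteine codon. Keep that residue in the alignment. Next, align all the candidates with characterized enzymes and cofactor-less relatives. Let an enzyme of known structure show you which column binds the metal, and don't be distracted by the iron-sulfur cysteines.

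Here is the step that matters most. If that column holds cysteine or selenocysteine, keep the sequence. If it aligns well and holds neither, remove it. If the region is missing or uncertain, call it unresolved.

Then build a tree and look at the neighbors. Formate dehydrogenase partners support your call, while complex I genes indicate NuoG. If many genomes seem to have complex I without NuoG, broaden your references.

Finally, count genomes with at least one survivor and divide by 900. Give that figure with and without the unresolved sequences, say what fraction of hits you removed, and rank the families again. Judge other families by their own chemistry, since some use serine or aspartate, and AioA and IdrA need no protein ligand at all.

Now you can spend the money. You still need those assays, because a ligand alone proves neither substrate, activity nor direction.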